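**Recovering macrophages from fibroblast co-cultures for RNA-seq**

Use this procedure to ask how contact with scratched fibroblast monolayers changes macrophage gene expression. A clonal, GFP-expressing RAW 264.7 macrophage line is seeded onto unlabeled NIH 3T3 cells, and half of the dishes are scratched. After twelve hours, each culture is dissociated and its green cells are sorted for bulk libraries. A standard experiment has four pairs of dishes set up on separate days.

A fluorescent gate needs independent support when several cell types can make the label. In whole zebrafish larvae, for example, mpeg1.1:GFP is expressed by metaphocytes, NK-like cells, dendritic-like cells and neutrophils in addition to macrophages, so even a perfectly green sample is a mixture. In these dishes, only the macrophage clone carries the GFP gene. Its identity was settled before the cells were mixed, so sort on GFP in the usual way, without a second lineage reporter.

1. Grow each line alone alongside the co-cultures. These controls show where unlabeled fibroblasts end and bright macrophages begin on the cytometer.
2. Harvest scratched and unscratched dishes together with the same detachment time, and chill the suspensions promptly. Macrophages respond quickly to handling, so unequal treatment would create expression differences.
3. Resuspend in buffer containing EDTA, filter, and add a viability dye. This reduces clumps and identifies damaged cells with degraded RNA.
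4. Gate live singlets using pulse area, height and width. A fibroblast stuck to a macrophage would otherwise enter the tube as one green event.
5. Collect the clearly GFP-positive population with the same gate for both conditions, so that selection is consistent across samples.
6. Reanalyze an aliquot collected into buffer. Because only one cell type makes the label, this is a fair check of macrophage purity.
7. Lyse equal cell numbers, check RNA integrity and prepare the libraries together to limit differences due to input and batch.
8. Compare conditions with culture day as a blocking factor, since the independently prepared pairs are the replicates.

Report the results as the response of RAW 264.7 macrophages to scratched co-culture.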